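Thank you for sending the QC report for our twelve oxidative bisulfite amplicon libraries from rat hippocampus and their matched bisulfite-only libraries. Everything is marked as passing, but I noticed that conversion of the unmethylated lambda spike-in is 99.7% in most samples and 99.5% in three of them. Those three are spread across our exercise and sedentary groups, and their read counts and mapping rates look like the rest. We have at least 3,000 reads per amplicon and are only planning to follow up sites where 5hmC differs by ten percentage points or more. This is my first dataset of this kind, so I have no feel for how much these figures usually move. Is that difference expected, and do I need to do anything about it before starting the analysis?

Yes, that difference is normal, and you can start the analysis with all the libraries. Conversion of 99.5% or better is generally considered good. Your figures mean that 0.3 or 0.5% of unmodified cytosines read as modified, a gap fifty times smaller than your follow-up threshold, so no correction is needed.

Estimate 5hmC at each CpG by subtracting the oxidative bisulfite percentage from its matched bisulfite value. At 3,000 reads, sampling alone can move that estimate by two to three points, so expect some small negative values, and keep them to avoid biasing group means upward. Use animals as your replicates and correct for multiple testing.

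When you write up, report oxidation efficiency from the 5hmC control too, since lambda measures only bisulfite conversion.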